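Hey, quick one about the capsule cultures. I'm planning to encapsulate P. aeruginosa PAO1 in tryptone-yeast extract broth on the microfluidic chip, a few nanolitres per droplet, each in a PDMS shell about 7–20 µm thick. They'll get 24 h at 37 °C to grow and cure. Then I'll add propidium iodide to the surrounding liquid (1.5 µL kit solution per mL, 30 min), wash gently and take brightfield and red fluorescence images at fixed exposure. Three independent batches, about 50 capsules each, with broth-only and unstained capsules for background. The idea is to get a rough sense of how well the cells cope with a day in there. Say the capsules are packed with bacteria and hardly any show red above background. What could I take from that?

You could say that the bacteria grew, but not how many are still alive at 24 h. Propidium is a doubly charged, water-soluble dye, and very little will cross 7–20 µm of intact, cured PDMS in 30 minutes. Oxygen and small hydrophobic molecules pass readily, but your capsules would look dark even if every cell were dead. A packed, day-old PAO1 culture should also contain some dead cells and extracellular DNA that would stain, and neither background control tests dye entry.

I'd crush the capsules and stain the released cells with SYTO 9 and propidium iodide, alongside a heat-killed sample. Plating some would give you an independent check on survival.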